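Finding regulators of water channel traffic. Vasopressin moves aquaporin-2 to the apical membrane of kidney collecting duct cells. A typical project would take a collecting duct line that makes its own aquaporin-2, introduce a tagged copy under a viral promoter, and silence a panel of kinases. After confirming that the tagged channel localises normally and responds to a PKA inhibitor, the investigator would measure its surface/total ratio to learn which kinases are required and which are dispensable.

Localisation and an acute drug response are the only validations here, and neither tests the response to knockdown. In mouse 3T3-L1 adipocytes, one tagged GLUT4 line fractionates normally and remains sensitive to Akt inhibition, yet largely misses siRNA effects on endogenous surface GLUT4. This has not been established for aquaporin-2, but it is good reason to check before calling a kinase dispensable.

Transfect parental and tagged cells side by side with non-targeting siRNA and siRNAs against one or two established regulators. Treat with and without vasopressin, and repeat three times. Measure surface and total channel in both lines, using apical biotinylation and immunoblotting for the native protein. Keep the totals visible, because a ratio conceals changes in abundance. Confirm comparable depletion, and correct any transfection difference first.

If the native surface/total ratio falls and the tagged ratio falls as far, use the reporter provisionally and repeat important negatives in parental cells. Otherwise, screen on the native channel. For this project, run the paired comparison before starting the kinase panel.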